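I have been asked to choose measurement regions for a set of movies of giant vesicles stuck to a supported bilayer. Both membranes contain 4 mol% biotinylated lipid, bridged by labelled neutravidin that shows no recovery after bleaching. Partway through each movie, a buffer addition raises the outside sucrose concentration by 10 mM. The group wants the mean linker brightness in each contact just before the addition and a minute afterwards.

The natural first move is to draw one outline around each contact and average everything inside it. That assumes the whole interior stays adhered, so I should consider whether it will.

It fails when an osmotic shock opens water blisters between the membranes. These stretch the bonds and shove them aside, even bonds that seem frozen after bleaching, leaving dark holes that drag down the average. Opening them takes a pressure jump above about c√(k·kBT), where c is bond density, k is bond stiffness and kBT is thermal energy. For biotin-neutravidin, even 25 mM does almost nothing, and extensive blistering belongs to shocks of around 100–150 mM.

Our step is only 10 mM, and our dense bonds put the threshold high. With no blisters to load them, the linkers should stay evenly spread, so one region per contact is right.

I will trace the boundary at both times, subtract background, correct for imaging bleaching and report the whole-contact mean. I expect a uniformly bright patch in both frames.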